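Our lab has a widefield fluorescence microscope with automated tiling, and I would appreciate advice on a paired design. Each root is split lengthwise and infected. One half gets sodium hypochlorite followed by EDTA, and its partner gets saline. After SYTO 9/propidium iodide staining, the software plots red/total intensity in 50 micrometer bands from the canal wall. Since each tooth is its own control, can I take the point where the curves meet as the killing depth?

Dentin exposed to hypochlorite can fluoresce red with these dyes even when it holds no bacteria. Collagen breakdown, aggravated by EDTA, probably lets the matrix retain dye. The staining diminishes with depth, so your curves may meet where the damage ends. Pairing cannot cancel something present in only one half, and widefield imaging blurs matrix and bacterial light together.

Use no hypochlorite when cleaning or shaping the teeth. Then add uninfected pairs and process them exactly like the infected ones. Keep exposure, gain, root level and distance bands the same, and plot their raw red intensity to see how far the background extends. Not every laboratory has reported this effect, and there is no standard number to subtract.

Next, examine both sets at high magnification, borrowing a confocal if necessary. Count bacteria within tubules, disregarding halos around them and haze between them. The uninfected halves should yield almost no dead cells. If you cannot achieve that, label the curves confounded and culture dentin sampled at successive depths from parallel specimens. Colony counts are unaffected by the staining.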